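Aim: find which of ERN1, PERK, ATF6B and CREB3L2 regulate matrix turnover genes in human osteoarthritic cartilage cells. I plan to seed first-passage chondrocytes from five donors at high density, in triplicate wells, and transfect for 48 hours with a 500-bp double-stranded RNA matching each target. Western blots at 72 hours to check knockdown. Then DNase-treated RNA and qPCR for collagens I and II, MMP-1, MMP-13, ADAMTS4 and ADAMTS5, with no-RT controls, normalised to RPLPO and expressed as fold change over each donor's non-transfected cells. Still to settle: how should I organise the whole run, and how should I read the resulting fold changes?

The length of your RNA matters more than the plate layout. Long double-stranded RNA works for silencing in flies and worms, but differentiated human cells treat it as a sign of viral infection. At 500 bp it is well above the roughly 30 bp needed to activate PKR, and it also engages OAS/RNase L and sensors such as TLR3, RIG-I and MDA5. You should expect inhibited translation, RNA degradation, interferon and NF-κB signalling, and probably some cell death.

That response falls directly on your readouts. Inflammatory signalling in chondrocytes tends to raise MMP-1, MMP-13 and aggrecanases and lower collagen II, plausibly severalfold, which is as large as any effect you are seeking. PKR also phosphorylates eIF2α, the substrate of PERK, so you would activate part of the pathway under study. A weaker Western band could reflect general translational shutdown, and RPLPO may itself be degraded.

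Transfection reagent or short RNA can also stress cells, and non-transfected wells cannot reveal that. This is usually a smaller effect that a matched control handles. A long control RNA, however, would only expose the antiviral response without making the knockdowns useful.

As planned, all four RNAs will probably give a broadly similar inflammatory, catabolic shift, and you could not assign those fold changes to the targets. Switch to 21-nucleotide siRNAs, with at least two independent sequences per gene at roughly 10–25 nM. For each donor, run these alongside non-targeting siRNA, reagent-only and untreated wells, collecting protein and RNA from parallel wells at 72 hours. Pilot one donor first, checking knockdown, viability, RPLPO stability and an interferon-responsive transcript such as IFIT1. Then express results against each donor's non-targeting control, and call a gene a regulator when both sequences deplete it and move the same transcript in the same direction across donors without inducing IFIT1.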